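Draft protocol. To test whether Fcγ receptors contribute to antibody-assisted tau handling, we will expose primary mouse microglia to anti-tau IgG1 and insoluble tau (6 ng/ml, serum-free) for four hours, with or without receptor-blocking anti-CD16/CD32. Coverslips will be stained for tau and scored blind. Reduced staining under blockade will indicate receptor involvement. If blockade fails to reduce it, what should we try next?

Comments. The readout is a stock that is being filled and emptied at once, so it cannot reveal either rate alone. Labelled walls of intracellular bacteria pose the same difficulty: they can glow steadily during rapid turnover because residual probe replaces what is lost.

Here the medium replenishes tau while lysosomes remove it. Complexes still enter without Fcγ receptors, and are probably degraded less well. Demanding a fall would therefore dismiss receptors that matter. Antibody alone can give about 0.3–0.7 of isotype staining, and blockade about twice isotype, so a rise is the evidence to seek.

1. Include matched isotype wells, and express tau spot area per viable cell relative to them.
2. Begin blockade 1.5 hours early, titrating up to about 3 µg/ml.
3. Check delivery to acidic compartments with pHrodo-labelled antibody, with and without tau.
4. Conclude that the receptors contribute if antibody lowers tau and blockade reverses the lowering.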